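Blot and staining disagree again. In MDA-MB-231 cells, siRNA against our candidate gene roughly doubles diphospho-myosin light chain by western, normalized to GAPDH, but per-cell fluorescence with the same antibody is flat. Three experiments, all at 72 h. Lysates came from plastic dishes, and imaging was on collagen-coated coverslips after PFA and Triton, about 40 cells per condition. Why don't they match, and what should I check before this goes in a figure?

My first suspect is the culture conditions. Collagen changes adhesion and Rho signaling, and could raise control phosphorylation enough to mask the knockdown. Density and transfection efficiency also often differ between dishes and coverslips.

Next comes the imaging measurement. Nonspecific staining can swamp a change in stress fibers, and mean intensity can stay flat if knockdown cells spread more. Measure background-subtracted integrated intensity, cell area and signal within a phalloidin mask. Sample at least 200 cells per condition from random fields, since 40 can miss a bright minority, especially rounded cells that wash off.

Finally, the blot may reflect more total light chain or less GAPDH. Normalize to total light chain within the linear range, and check loading with a total protein stain.

To separate these, split one transfection onto plastic and collagen-coated glass at matched density, then blot and stain both at 72 hours, confirming knockdown on each. Include 10 µM Y-27632 for 30 minutes and a brief calyculin A treatment. If the effect follows the surface, it is substrate dependent. If the drugs move only the blot, the staining is at fault, so try fixing directly in warm PFA without rinsing.

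Before making the figure, reproduce the increase with a second siRNA or a rescue. If the methods still disagree, a Phos-tag blot for total light chain provides an independent measurement.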